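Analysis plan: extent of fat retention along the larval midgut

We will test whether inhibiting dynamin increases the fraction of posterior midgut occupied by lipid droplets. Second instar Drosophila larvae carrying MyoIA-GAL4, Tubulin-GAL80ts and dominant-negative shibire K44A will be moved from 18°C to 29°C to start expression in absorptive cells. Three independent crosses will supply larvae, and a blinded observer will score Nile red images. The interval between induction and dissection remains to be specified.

Primary endpoint. We will compare droplet coverage at 6 hours with that of driver-only larvae shifted in parallel. In this system, droplets spread through most of the posterior midgut by 6 hours and all but disappear by 24. A one-day endpoint, although it might seem to promise a stronger effect, would miss the retention. Six hours is not necessarily the maximum, and we will not report it as such.

Timing pilot. Both genotypes will be stained at 0, 6 and 24 hours after transfer to prewarmed, dyed food. Loading followed by clearance in K44A guts alone will confirm the endpoint. Persistent loading above controls will permit a later one. Parallel changes in controls will prompt a review of temperature, diet and staging. Absence of loading will prompt 3- and 12-hour samples and an expression check. Changes after feeding ceases will not be ascribed to transport alone.

Main collection. The endpoint will be fixed before scoring begins. Shifts will be staggered to equalize induction, and unless the pilot supports a better window, all three crosses will be harvested at 6 hours.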